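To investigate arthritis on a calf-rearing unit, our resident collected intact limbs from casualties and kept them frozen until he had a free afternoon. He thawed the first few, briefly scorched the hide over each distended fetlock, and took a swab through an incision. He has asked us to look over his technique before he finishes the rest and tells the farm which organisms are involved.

Scorching can leave live bacteria in thawed hide, ready to be dragged inward. He should first treat the cleaned site with 70% alcohol, let it dry, put flammables aside, and only then flame for 2–4 seconds and incise with a sterile blade. Mixed cultures may drop by roughly half, though the evidence is slight and from piglets, so he should tally his own. Because many swabs will still pick up contaminants, he should begin with a normal-looking fetlock, identically prepared. Finding an organism means little if those controls yield it just as often.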